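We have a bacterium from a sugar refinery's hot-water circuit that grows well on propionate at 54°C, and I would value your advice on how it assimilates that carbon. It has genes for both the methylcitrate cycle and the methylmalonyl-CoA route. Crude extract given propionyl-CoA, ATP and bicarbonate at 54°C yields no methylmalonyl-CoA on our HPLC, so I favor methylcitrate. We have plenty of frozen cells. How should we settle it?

Your chromatogram records only the thioester that is still intact at sampling. In extract this warm, methylmalonyl-CoA may lose its CoA before either you or the mutase can catch it, so my first target would be methylmalonate itself.

Run the reaction at 54°C using 1 mM propionyl-CoA and 40 mM NaH¹³CO₃ in 100 mM Tris, pH 7.8, plus ATP, MgCl₂ and dithioerythritol at 5 mM each. Quench after 0, 5 and 10 minutes without hot acid, and blow dry with nitrogen. Heat with equal parts MTBSTFA and anhydrous acetonitrile for half an hour at 70°C. By GC-MS, resolve methylmalonate from succinate against standards, then subtract natural M+1, roughly 24% of m/z 289, from m/z 290. An increasing remainder that needs ATP and propionyl-CoA indicates carboxylase activity. Precedent is limited, so verify that your extract converts authentic thioester to the acid.

Next, grow cells with 10% of their propionate uniformly ¹³C-labeled. Plentiful M+3 in protein-derived alanine favors methylcitrate, whereas mostly M+1 and M+2 in alanine and aspartate fits carboxylation with citric acid cycle turnover. Confirm with proteomics, since encoded pathways can go unused.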